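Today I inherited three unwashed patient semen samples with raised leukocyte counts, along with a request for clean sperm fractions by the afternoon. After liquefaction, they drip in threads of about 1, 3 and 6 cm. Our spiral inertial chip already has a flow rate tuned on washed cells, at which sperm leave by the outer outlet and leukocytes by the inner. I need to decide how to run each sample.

Most people would dilute heavily, run once and check sperm recovery. That could fool me. In viscous semen, even at 50-fold dilution, the leukocyte-sized stream can shift outward while sperm focus normally, so upwards of four-fifths of those particles may land in my product. The suspected cause is gel that survives dilution and crowds the inner wall, which a calculated bulk viscosity would miss. Recirculating seems to break it up and discard it.

First I'll grade the threads. Up to 2 cm is low viscosity, 2-4 cm is intermediate, and over 4 cm is high. My 1 cm sample should separate immediately, but I expect interference in both others.

Next I'll dilute 1 mL of each to 50 mL. Test aliquots get fluorescent 10-µm beads to represent leukocytes and 6-µm beads to trace sperm. Each pass roughly halves the volume, so four will leave about 3 mL, with sperm around ten times as concentrated as in the diluted input. That must exceed our dead volume, so I won't add parallel chips, which could cost me a pass.

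Keeping the established flow rate, I'll recirculate the outer output and discard the inner, starting with four passes. For the thicker samples, the first one or two mainly condition the fluid, and only the later ones purify. I mustn't give up early.

After every pass I'll count beads and sperm and image whether the large beads are back at the inner wall. Cumulative carryover is c1 × c2 × … × cn, where each c is that pass's retained bead fraction. Reusing c1 throughout would badly overestimate it. I'll stop at our purity target, allowing for losing roughly a fifth of the sperm. If focusing never recovers, I'll dilute further or prewash.

The evidence is thin and based on beads, so I'll check real leukocytes on our chip. None of this selects for motility or viability.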